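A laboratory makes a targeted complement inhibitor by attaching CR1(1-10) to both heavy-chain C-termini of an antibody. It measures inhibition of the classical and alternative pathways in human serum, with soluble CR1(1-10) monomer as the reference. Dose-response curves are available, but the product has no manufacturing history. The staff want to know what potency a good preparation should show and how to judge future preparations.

**Question 1. How should potency be calculated, and what should the staff expect?**

For each pathway, take R = IC50(monomer) / IC50(fusion). Use moles of intact protein, the same plate and identical treatment of serum dilution, with curves that reach both plateaus. R/2 gives the gain per CR1 unit.

Counting domains predicts R = 2 everywhere. That suits the classical pathway, but the alternative-pathway value should be roughly 6 to 12. Its convertases assemble on clustered C3b, so one bound unit probably positions its partner to bind nearby. Classical convertases, built on C4b, appear to benefit less. These expectations assume the heavy-chain C-terminal format, as N-terminal attachment tends to be weaker.

**Question 2. Which limits should they use, and what do failures mean?**

They should begin with about 4 to 15 for the alternative pathway and 1 to 3 for the classical. These are judgments, to be replaced by the mean of log R plus or minus three standard deviations from independent runs of verified lots.

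An alternative-pathway R of 1 to 3 suggests lost bivalency even when the classical result passes, so it calls for a clipping check. A shared twofold target would approve that material. Two low ratios suggest overestimated concentration or general inactivation. Ratios above range suggest a degraded reference, concentration error or aggregation.

**Question 3. How can they test the explanation?**

The avidity mechanism is inferred. They should confirm the pattern by hemolysis, then compare a single-CR1 fusion with an untargeted bivalent Fc fusion. If valency is responsible, the bivalent control should retain the extra gain. The parent antibody should not inhibit, and target binding needs its own assay. The expected range comes from one protein family, so other regulators, linkers, serum species or a multivalent reference require fresh measurements.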